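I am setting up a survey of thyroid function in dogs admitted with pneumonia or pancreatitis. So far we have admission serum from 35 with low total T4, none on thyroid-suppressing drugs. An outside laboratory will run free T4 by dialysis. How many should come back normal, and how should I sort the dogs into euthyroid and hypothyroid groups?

Most people would borrow the normal rate for all sick dogs and label low results hypothyroid. However, dogs with normal total T4 inflate that rate, and illness alone can lower free T4. In euthyroid patients like yours, anything from about two fifths to almost all may read normal. Reports conflict without an established explanation, and testing conditions can shift results substantially. Check by requesting your laboratory's figures for sick euthyroid dogs with low total T4. Assign groups only after retesting recovered dogs, two to four weeks after discharge.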